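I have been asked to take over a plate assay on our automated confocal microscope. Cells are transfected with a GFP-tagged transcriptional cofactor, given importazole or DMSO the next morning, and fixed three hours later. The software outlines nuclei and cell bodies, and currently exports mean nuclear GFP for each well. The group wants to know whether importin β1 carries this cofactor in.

Transiently expressed proteins can become scarcer within three hours of importazole, so dimmer nuclei need not mean blocked entry, and a real block need not brighten the cytoplasm. I will add wells expressing a nucleus-excluded GFP fusion from the same promoter to measure general dimming. After subtracting background, I will divide the treated nuclear-to-cytoplasmic ratio by the DMSO ratio. I need values repeatedly under one, without comparable nuclear dimming in the control. Not every lab sees this decline, and my two fusions could differ, so I will blot whole lysates of both, with and without drug.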